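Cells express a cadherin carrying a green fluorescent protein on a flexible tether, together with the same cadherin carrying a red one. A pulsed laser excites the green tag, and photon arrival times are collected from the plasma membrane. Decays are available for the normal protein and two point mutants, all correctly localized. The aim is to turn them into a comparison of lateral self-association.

Alone, variant v's donor decays at rate 1/τD(v). An acceptor adds a transfer rate k, so 1/τDA(v) = 1/τD(v) + k. Hence E = kτDA(v) = 1 − τDA(v)/τD(v), with amplitude-weighted lifetimes for mixed populations.

Borrowing the wild-type denominator instead gives E′ = 1 − (1 − E)r, where r = τD(v)/τD(wild type). A baseline about a tenth longer therefore erases 10% FRET, while a shorter one inflates it.

Such shifts can accompany distant mutations in normally functioning proteins, and their frequency is unknown. Measure τD(v) in each variant's own donor-only cells, every session, with matching compartment and settings.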